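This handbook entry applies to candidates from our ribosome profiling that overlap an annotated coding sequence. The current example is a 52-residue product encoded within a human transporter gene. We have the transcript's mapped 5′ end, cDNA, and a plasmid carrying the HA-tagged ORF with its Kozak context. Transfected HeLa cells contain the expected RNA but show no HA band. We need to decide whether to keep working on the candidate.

Do not drop a candidate until you have tested its native leader. Ribosomes can scan past a start codon that has lost its upstream surroundings, even with the Kozak context preserved. Steps 1 and 2 matter most.

1. Prepare three plasmids: the existing minimal one, one with all native sequence from the transcript's 5′ end, and that long version with its upstream AUGs mutated. Native sequence can promote expression more than its AUGs inhibit it. Because they do still inhibit, try the mutated version for production and keep the intact one for regulatory work.

2. Measure protein and mRNA in cells, delivering the constructs as you will in later experiments. A gain seen with DNA can diminish with transfected RNA and become a loss in cell-free translation. Use extract product as a size marker only, since a construct that fails in cells may work there.

3. Tag the product of a downstream AUG in another frame to catch ribosomes that missed the start. More of this product and less microprotein, at similar mRNA levels, indicates skipping. Hold the 3′ sequence constant, because a downstream extension can itself alter expression.

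4. Check whether expression survives removal of the upstream AUGs. If so, it does not require reinitiation, although the natural transcript may still use that route.

5. Substitute an unrelated, AUG-free leader of equal length and GC content to distinguish sequence from spacing. Read yield as well as skipping, because reduced leakiness need not restore output. Then shorten the native leader stepwise from its 5′ end to locate the activity, which may be spread out.

6. Mutate the microprotein's own start codon. A correctly assigned band should disappear.

Support for this procedure is limited, the mechanism is unknown, and no particular fold gain can be promised. Many small ORFs need no leader, so judge each candidate by its own comparison.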